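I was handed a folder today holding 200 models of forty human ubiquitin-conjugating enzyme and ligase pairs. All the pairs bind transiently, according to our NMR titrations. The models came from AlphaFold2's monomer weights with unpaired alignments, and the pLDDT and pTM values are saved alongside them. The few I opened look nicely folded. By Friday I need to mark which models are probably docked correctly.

My first impulse is to sort by confidence, but nicely folded chains are what I would see in wrong poses too. That rules out whole-model pLDDT. Interface pLDDT is useful, yet hardly better than pTM. It recognises nearly perfect models and is less dependable with approximately correct ones, which I also want. Interface energy should separate those better, probably because wrongly docked chains often barely touch. I will make it my main score.

First I must relax every model, or I will mostly be measuring clashes. I will use Rosetta FastRelax with backbone and side chains constrained to their starting coordinates and constraint ramping off. I will include the input side chains, add -ex1 and -ex2, and allow hydrogen optimisation and His/Asn/Gln flips.

Next I will run InterfaceAnalyzer with REF15 and sort by cross-interface binding energy, most negative first. Anything around −16 Rosetta units or lower gets provisionally marked as correct.

Then I will average pLDDT over residues within 4 Å of the other chain, entering zero where there are no contacts. A value above about 84, or pTM above 0.8, adds support. Models passing on both energy and confidence go first, but middling confidence alone will not remove one with good energy.

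Other labs have had mixed results with this, so I need my own check. I will put similar solved pairs through the identical pipeline and compare energy with confidence. Since energy depends on interface size and relaxation protocol, I will choose thresholds that maximise sensitivity plus specificity and bootstrap by complex. I will also drop contactless models and see whether energy still beats plain interface area.

Friday's note should say that this sorts a pool of models. It does not demonstrate binding, and I cannot promise that it picks the best of one pair's five.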